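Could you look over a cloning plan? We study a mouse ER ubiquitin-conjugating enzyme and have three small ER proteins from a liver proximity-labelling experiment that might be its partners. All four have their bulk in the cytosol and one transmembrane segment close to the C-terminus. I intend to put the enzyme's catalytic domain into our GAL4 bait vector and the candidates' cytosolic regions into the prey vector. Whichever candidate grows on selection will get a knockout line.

Please make the whole proteins your first-choice constructs before you discard any candidate. These are tail-anchored proteins, whose membrane segments can contribute to binding or position the partners. Your fragments could all score negative even if one candidate is a true partner. An ER anchor does not necessarily prevent a specific GAL4 readout.

Clone all four to their natural stop codons, with the GAL4 moiety at the amino end, in both vectors. Keep your planned fragments as companions, ending each immediately before its helix. For every candidate, run the intact pair, the two mixed pairs and the anchorless pair, then swap bait and prey. Select without histidine and, more stringently, without adenine. Add empty vectors and an unrelated ER protein with the same topology to catch nonspecific helix association.

Favor candidates that grow while those controls stay blank. If truncation removes growth, verify expression before calling the signal anchor-dependent. If everything is negative, try split-ubiquitin.

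Experience here is limited and mainly from plants, so confirm by co-localization and reciprocal co-immunoprecipitation of N-terminally tagged proteins in mouse cells before committing to a knockout.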